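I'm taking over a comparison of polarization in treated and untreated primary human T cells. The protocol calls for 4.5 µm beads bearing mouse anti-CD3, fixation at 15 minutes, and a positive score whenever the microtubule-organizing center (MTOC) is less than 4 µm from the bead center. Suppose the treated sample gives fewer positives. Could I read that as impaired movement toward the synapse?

I couldn't yet, because that rule says nothing about which side of the membrane the bead is on. Primary human T cells can engulf anti-CD3 beads, and I can't count on this size to stop them. Fewer positives might mean weaker polarization, but might also mean fewer internalized beads lying near the MTOC. How much uptake distorts such scores isn't established, so I have no correction factor to apply.

I need bead location in both samples. I'll fix, apply fluorescent anti-mouse IgG, and only afterward permeabilize for the MTOC and actin stains. Provided free beads label well, an unlabeled bead surrounded by the cell counts as enclosed. I'll go through stacks of 50–100 contacts per sample, recording each as external, deeply wrapped or enclosed.

If uptake is frequent, or treatment changes it, the cells left after exclusion may be unrepresentative, so I'll redo the experiment on a flat anti-CD3 surface. If it is rare and comparable, I'll report my exclusions and conclude that polarization is impaired only if the deficit holds among confirmed external beads.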